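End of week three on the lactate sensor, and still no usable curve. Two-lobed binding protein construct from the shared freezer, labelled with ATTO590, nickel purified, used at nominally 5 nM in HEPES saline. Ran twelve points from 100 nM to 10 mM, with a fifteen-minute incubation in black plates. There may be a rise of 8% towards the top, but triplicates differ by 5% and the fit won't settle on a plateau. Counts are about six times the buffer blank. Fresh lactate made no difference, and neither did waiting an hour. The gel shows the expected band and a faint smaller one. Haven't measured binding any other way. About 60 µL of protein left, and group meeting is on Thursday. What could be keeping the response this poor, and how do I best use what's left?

My best bet is that the dye barely senses closure, with adsorption at 5 nM adding scatter. Free dye or the smaller fragment could also dilute the response, or the protein could be inactive or already occupied.

I'll stop titrating and check the construct's identity, since some lactate binders need calcium. Then I'll scan a gel for fluorescence (2 µL) and desalt 15 µL. Using 20 nM sensor with 0.01% Tween 20, plus 1 mM calcium if relevant, I'll read the same wells before and after adding pH-matched 10 mM L-lactate or matched NaCl.

A clear difference earns one more curve. Otherwise, I'll try a thermal shift with and without lactate, reserving 20 µL. A shift argues for moving the dye, while none favours fresh protein. Either gives me a next step for Thursday.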